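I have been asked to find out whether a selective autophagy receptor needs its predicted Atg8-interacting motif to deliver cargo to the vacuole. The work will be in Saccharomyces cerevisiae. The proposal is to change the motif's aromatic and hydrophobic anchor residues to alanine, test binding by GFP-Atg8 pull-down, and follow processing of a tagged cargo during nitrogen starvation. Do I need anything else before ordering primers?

The standard routine is one double-alanine mutant tested against one ATG8 protein, and its weakness is that untested paralogs may go on binding. That happens with LMX1B overexpressed in human cells, where LC3B binding falls but four of the six family members hardly notice the substitutions. For a human protein, I would therefore add a deletion from −1 through +8, numbered from the aromatic residue, and try both mutants against the whole family.

But budding yeast has a single Atg8. My one bait already is the whole family, and no second paralog can hold on to the mutant unseen. A strong loss in this pull-down will mean what it appears to mean.

The ordinary controls will do. I will run wild type alongside the mutant, include GFP alone, normalize to input and recovered bait, and repeat with independent cultures. I will also confirm that the mutant is expressed normally and include an empty-vector receptor knockout in the processing assay.

I will order primers for the double-alanine mutant and, if its Atg8 binding drops sharply, go straight to the starvation experiment.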